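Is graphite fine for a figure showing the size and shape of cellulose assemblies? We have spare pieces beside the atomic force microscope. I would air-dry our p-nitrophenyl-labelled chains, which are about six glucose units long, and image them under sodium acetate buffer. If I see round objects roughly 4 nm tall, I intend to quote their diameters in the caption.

**Best answer:** Use freshly cleaved mica. When these chains are dried and rehydrated, mica gives sheets you can measure, while graphite gives round features that the tip tracks poorly. Both are roughly 4 nm tall, so that height would not validate your diameters. What the round features actually are remains uncertain.

Scan each field again to make sure the outlines hold, and try reducing the force first if they change. Draw several height profiles across each stable, isolated sheet, and caption the numbers as dimensions of mica-bound, dried and rehydrated sheets.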